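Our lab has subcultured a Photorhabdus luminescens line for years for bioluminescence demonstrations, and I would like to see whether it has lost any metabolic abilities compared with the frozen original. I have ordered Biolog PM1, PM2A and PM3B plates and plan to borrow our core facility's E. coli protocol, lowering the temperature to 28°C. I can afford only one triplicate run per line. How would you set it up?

I would make up a different inoculating fluid before opening any plates. The E. coli protocol uses IF-0a, which has been described as inhibitory to Photorhabdus. If it dampens respiration in both lines, a lost ability could disappear among shared false negatives. The protocol also relies on inorganic nitrogen in the carbon plates, and tested Photorhabdus strains cannot use that.

Use ammonium-free M9 salts at pH 6.8 with 1× Dye Mix A, split into two batches. Add 0.05% w/v Casamino Acids to the batch for PM1 and PM2A, and 20 mM D-mannose to the batch for PM3B. Neither needs vitamins at your temperature.

Suspend two-day LB colonies in the matching batch to 85% transmittance, then bring 0.12 mL up to 12 mL per plate. Pipette 100 µL per well, record for 48 hours, and count only curves consistently above the negative control.

This recipe rests on a single laboratory's work. You can check it cheaply in a blank microplate by comparing M9 with IF-0a, each containing both supplements and the same dye and inoculum.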